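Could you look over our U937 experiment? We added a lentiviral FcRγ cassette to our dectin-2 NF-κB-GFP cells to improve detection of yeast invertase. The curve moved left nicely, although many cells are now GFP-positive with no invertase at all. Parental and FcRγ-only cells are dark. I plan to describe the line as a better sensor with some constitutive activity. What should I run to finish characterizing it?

Dectin-2 binds high-mannose glycans on mammalian cells, so leaving out invertase does not leave out ligand. Your extra FcRγ has probably made that weak recognition visible. The dark controls point to the receptor but cannot demonstrate binding.

The decisive step is prolonged competition. Split the line into ordinary medium, 25 mM mannose and 25 mM galactose. Mannose occupies dectin-2 without clustering it, and galactose is the nonbinding control. Allow about 48 hours, because stored GFP would mask a brief block, then run a 16-hour mock stimulation and read by flow.

If only mannose lowers GFP, and it leaves an unrelated response such as dectin-1 intact, replace "constitutive activity" with "likely self-recognition". Leftover signal could be incomplete blocking, old GFP or spontaneous signaling. This interpretation has a narrow evidence base, so your own test matters.

Before claiming a better sensor, collect about 100,000 cells over ten doses, from zero to saturation. Compute dose–GFP mutual information, maximized over dose probabilities, with and without extra FcRγ. Added noise can reduce this capacity even as the curve moves left.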